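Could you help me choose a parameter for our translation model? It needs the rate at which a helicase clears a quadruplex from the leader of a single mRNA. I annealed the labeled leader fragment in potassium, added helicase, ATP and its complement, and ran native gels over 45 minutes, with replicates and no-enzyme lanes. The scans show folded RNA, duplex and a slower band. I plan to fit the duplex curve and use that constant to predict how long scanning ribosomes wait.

Gels like yours arise because annealing can produce both single-strand and multistrand quadruplexes, and the complement converts either into the same duplex once it opens. Your curve could therefore reflect only multistrand disassembly, a process absent from your model.

1. Establish which band is which using folded RNA alone, a duplex standard and a lithium-annealed sample, where the multistrand band should fade.
2. Express every species as a share of its lane's total RNA, from time zero onward. Plot the shares to see which one feeds the duplex.
3. Calculate 1 − m(t)/m(0), where m is the intramolecular share, and test whether it exceeds the no-enzyme value across replicates.
4. If it does, fit m(t) = c + A·exp(−kt) and record k with m(0). Use k cautiously, since it is an apparent rate that misses openings reversed before capture.
5. If m is flat, these data supply no clearance rate. Report no detectable intramolecular unfolding, check the enzyme on a two-tetrad RNA, and hold off predicting ribosome waiting times.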